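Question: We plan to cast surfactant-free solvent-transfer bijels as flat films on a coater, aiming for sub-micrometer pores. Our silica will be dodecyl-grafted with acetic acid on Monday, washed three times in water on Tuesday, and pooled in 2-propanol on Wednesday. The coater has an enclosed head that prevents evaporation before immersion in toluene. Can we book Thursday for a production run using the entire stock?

Best answer: Losing solvent from a thin film would normally be the concern, but your enclosed head deals with it. Your timetable does, however, commit all the material to a new solvent before its state in the old one is known. Particles can retain a charge that depends on their final aqueous conditions, which makes the exchange a deadline for choosing those conditions.

On Tuesday evening your dispersion will probably be near pH 3. In extruded fibers, that means domains about tenfold coarser than more ionized silica gives, despite similar contact angles. The cause is unknown and films have a different geometry, so I can only suspect the same outcome. If it holds, you would spend the whole stock on coarse films and might blame the coater.

Put an adjustment to pH 7–8 between the washing and the alcohol, and make Thursday a pilot. Keep most of the batch in water. On Wednesday, take three small portions, leave one untouched, and bring the others to pH 7 and pH 8 with 0.1 M NaOH, going by measured pH. Exchange each twice into 2-propanol and coat them identically. Image through the full film thickness, where the adjusted portions should be finer if films follow fibers. Book production for the following week, and set the bulk to the better pH before transferring it.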